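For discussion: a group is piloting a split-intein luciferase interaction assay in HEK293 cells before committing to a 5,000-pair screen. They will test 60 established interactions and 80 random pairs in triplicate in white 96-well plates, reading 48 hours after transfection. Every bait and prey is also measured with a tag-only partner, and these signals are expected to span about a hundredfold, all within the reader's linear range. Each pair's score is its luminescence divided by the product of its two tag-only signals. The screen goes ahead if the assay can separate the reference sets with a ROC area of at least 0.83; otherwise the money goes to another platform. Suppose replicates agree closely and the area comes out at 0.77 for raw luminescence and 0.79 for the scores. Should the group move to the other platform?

Both areas miss 0.83, so the rule seems to say move, provided they fairly represent what the assay can do. Close replicates make pipetting noise an unlikely limit, and the control signals are within the linear range. Some established pairs may fail as fusions, but that is part of the performance you are measuring. With 60 and 80 pairs, the standard error of the area is roughly 0.04, which makes this a near miss but gives no reason to expect the true value to be higher.

That leaves the score. It is tempting to conclude that background hardly matters, since correcting for it adds only 0.02. But the tag-only signals span a hundredfold, so their product could span up to ten thousandfold, and dividing by it probably reorders the pairs substantially. Similar areas can then conceal quite different errors.

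Is the product the right divisor? It is if nonspecific signal rises in direct proportion to each control. If background instead behaves like their sum or geometric mean, a pair whose controls are both tenfold higher has ten times the background but gets divided by a hundred. Raw luminescence would then favour bright or sticky proteins, while the score would favour dim ones. Both biases would replicate closely, and an intermediate correction could beat both. Nothing in the plan tests this scaling, so overcorrection is a real risk, and the existing data can test it without another plate.

I would not move yet. Regress log luminescence of the random pairs on the logs of their two tag-only signals, where slopes near one would support the current formula, and score each pair by its excess over the fitted background. Fix this single model beforehand and evaluate it by cross-validation, keeping replicates and shared proteins together, so that the reanalysis cannot become a search for a passing number. I am confident that this is worth doing, though unsure whether it will close the gap. Run the screen if the held-out area reaches 0.83, and otherwise move to the other platform.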